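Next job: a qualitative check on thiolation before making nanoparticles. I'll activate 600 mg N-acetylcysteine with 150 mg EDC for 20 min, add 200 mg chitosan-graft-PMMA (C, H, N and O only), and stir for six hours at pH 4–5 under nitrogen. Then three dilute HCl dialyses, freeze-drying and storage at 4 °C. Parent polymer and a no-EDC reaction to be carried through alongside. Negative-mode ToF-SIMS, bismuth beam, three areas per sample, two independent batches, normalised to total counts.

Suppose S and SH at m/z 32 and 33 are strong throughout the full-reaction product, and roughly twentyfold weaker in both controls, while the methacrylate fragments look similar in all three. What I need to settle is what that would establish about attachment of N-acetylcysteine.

The obvious reading is that EDC has coupled N-acetylcysteine to the polymer. The parent contains no sulfur, N-acetylcysteine is the only sulfur-bearing reagent, and the no-EDC control shows that little survives dialysis through adsorption or ionic binding alone.

ToF-SIMS samples only the outer nanometre or two, so could airborne sulfur supply these peaks? It would have to settle about twentyfold more heavily on the full-reaction product, across every area and in both batches, while sparing controls handled alongside it. That is implausible. The similar methacrylate signals also argue against a contaminating overlayer or a large general change in ion yield. Any shared airborne contribution is already included in the weak control signals.

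The reading therefore holds: this is good qualitative evidence of EDC-dependent covalent attachment, most plausibly through amide bonds to chitosan amines. The twentyfold ratio is a surface signal comparison and does not give a degree of substitution. The thiolation check is passed, and I can go on to make the nanoparticles.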